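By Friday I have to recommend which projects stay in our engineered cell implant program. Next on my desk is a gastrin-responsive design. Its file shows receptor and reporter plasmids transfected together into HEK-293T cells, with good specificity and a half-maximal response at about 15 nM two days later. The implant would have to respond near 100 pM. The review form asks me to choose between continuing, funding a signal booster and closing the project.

I can't choose from this curve. Transient expression can push EC50 up more than a hundredfold, about the size of our gap. Variable plasmid copy number is probably responsible, so I can't count on adjusting DNA doses. I'll request receptor integration with a selectable transposon, about ten days of selection, and a fresh EC50 from the reporter-transfected pool, with transient cells alongside. Such shifts are poorly charted, so I can't promise a rescue. We'll consider a booster or closure only if stable cells lack a graded response clearly above background near 100 pM.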